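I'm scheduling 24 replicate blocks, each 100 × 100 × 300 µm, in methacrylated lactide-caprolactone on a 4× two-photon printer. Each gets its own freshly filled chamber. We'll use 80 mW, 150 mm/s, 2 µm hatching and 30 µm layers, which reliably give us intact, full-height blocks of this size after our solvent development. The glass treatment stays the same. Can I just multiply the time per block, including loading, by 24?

Best answer: Resin ageing on the stage might seem a threat to the later replicates, but each of yours starts with a fresh fill.

A schedule for layered parts also assumes that the chosen step produces something that holds together. That assumption fails when the step is inferred from one isolated layer. With this resin and lens, such an estimate is around five times too generous, probably because the layers connect through poorly cured material, and more light doesn't save them. The real job then needs many more passes than were booked.

Your spacing, though, is supported by developed multilayer blocks of the same height, on the same surface, at the same exposure. That is exactly the evidence needed, and it already fixes your layer count. Multiply by 24, add your normal development time, and book the session.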